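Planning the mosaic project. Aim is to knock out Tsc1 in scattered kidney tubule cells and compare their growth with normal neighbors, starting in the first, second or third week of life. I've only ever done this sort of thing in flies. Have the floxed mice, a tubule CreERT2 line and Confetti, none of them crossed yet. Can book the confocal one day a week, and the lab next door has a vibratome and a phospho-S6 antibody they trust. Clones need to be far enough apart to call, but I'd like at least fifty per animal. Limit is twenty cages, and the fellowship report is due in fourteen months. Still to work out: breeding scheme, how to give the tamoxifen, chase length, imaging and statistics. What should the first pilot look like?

I'll make the first pilot a tamoxifen titration at P3, P10 and P17, testing both clone spacing and whether color predicts Tsc1 loss. Unlike MARCM, reporter and target recombine independently, so colored cells may retain Tsc1 and unlabeled neighbors may have lost it. There's no twin spot either.

- I'll cross CreERT2 and Confetti separately to the flox, then combine them to get Cre-positive, Confetti-positive flox/flox pups and flox/+ controls. That takes six to nine months and about twelve cages. Meanwhile, four cages of CreERT2 crossed to Confetti can give me a rough titration by month three.
- I'll dose pups directly, since kidney deletion after one injection to the dam can fall far faster with age than growth predicts. Single oral doses of 2, 10 and 50 mg/kg in corn oil are a reasonable starting range, with three pups per dose and age. Doses and oil-only controls go in separate litters to avoid carryover.
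- Direct dosing may not remove the age effect, so I'll measure Tsc1 deletion at each induction age with a calibrated droplet PCR assay for the recombined junction, sensitive below 1%. Counting floxed exon copies would miss such sparse loss and can score excised DNA circles as undeleted.
- A one-week chase will do for spacing. For growth I'll start with three weeks at every age, shortening it if cysts distort the tubules.
- I'll perfuse with 4% PFA, postfix for about four hours and cut 150 to 200 µm vibratome slices, staining phospho-S6 in far red. Fasting weaned animals for a few hours should lower its background. I'll score red, yellow and cyan, since green is usually rare.
- I'm aiming for about 1 to 2% labeling, counting cells in at least fifty complete clones per animal and comparing within tubule segments. The mouse is the replicate, so I'll use a mixed model, provisionally with six mice per group.

The first flox/flox litters decide whether to proceed. If most colored clones are phospho-S6 high and their neighbors are low at each induction age, I'll run the main cohorts in months nine to twelve. If agreement is poor, I'll call mutant cells by phospho-S6, validate that with an in situ probe for the deleted exons, and use Confetti only for clone boundaries.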